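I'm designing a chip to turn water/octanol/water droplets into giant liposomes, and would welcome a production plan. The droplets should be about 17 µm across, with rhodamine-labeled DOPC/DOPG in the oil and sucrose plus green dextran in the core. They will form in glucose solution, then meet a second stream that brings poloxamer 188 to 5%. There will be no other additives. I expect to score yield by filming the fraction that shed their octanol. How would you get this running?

Change how you score yield first. A droplet can shed its octanol and burst in the process, so your film could suggest complete conversion with hardly a liposome left. That is a real risk here: without glycerol, DOPC/DOPG droplets of about this size can almost all rupture when poloxamer is raised to 5% downstream. The high level is probably responsible. Outcomes vary between labs for reasons that aren't understood, so test before finalizing the chip.

Make one small batch at 5% and another at 0.1% w/v, using the same addition route. In equal sample volumes, count green-filled liposomes with a clean rhodamine outline, and keep a separate count of those carrying oil caps. If you find few liposomes amid free oil drops and a green background, the batch has ruptured.

Enough clean liposomes at 5% means you can keep your design. Rupture at both levels sends you to other causes, such as osmotic mismatch or rough handling. Rupture only at 5% calls for the following recipe. It changes both dose and delivery, so copy all of it before adjusting anything.

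1. Prepare the outer solution with 0.5 M glucose and 0.1% poloxamer, and the inner with 0.5 M sucrose and 0.02% poloxamer. Keep both salt-free and at pH 7.6.
2. Dissolve 2:1 DOPG:DOPC in octanol at 25 mg/mL.
3. Omit the downstream poloxamer stream.
4. Set the separation channel's height to the droplet diameter divided by 1.2, about 14 µm for you.
5. Run near 1 mm/s for about 30 seconds, which takes roughly 30 mm of channel.

Under these conditions, intact liposomes form within seconds. If separation stalls, caps can last for days, but slower confined flow, extra lipid or a larger DOPG fraction helps it finish. Centrifugation rescues some samples, though not those made with only 5 mg/mL lipid in this system. Keep the lipid concentrated, spin any capped batch at 2,000 × g for one minute, and recount.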